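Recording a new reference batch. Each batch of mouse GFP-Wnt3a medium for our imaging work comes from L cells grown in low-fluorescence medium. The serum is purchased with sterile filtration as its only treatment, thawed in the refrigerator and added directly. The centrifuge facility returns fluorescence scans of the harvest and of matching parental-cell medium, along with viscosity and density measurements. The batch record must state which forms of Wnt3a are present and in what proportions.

1. Read the serum entry. Inactivation at 56 °C would weaken the afamin complex and leave mainly large Wnt3a assemblies. Our serum is only filtered and thawed, so proceed with the ordinary analysis, without extra serum comparisons or afamin supplements.
2. Fit c(s) and convert with s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here η is viscosity, ρ is density, v̄ is partial specific volume and w means water at 20 °C. This removes the medium's effect on peak positions.
3. Subtract the parental profile, because its peak near 4.2 S is albumin-associated background.
4. Label the 7.0 S peak as afamin-bound Wnt3a. Group the probable trimer near 9.6 S with faster species as high-molecular-weight material. Omit masses for the larger peaks, since they move on dilution.
5. Divide each region's area by the total, because height understates broad peaks.
6. File the proportions. Roughly a third in the afamin complex and half in assemblies is normal with intact carrier and calls for no corrective action.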